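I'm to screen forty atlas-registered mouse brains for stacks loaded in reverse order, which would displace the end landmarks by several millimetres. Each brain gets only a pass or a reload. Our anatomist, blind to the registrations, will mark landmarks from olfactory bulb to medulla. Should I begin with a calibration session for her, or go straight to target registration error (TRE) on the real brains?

She can't be swayed by the software's answers, since she won't see them. Still, I'd be reading a mixed signal as though it had one source, which exaggerates that source. An antibody used for DNA:RNA hybrids overcounts them in this way, because it also binds double-stranded RNA. Here her own error could exceed a good registration's several times over, and quoting the algorithm's accuracy would require a simulated stack with known transforms.

To change my verdict, though, her error would have to rival a reversal. A few hundred micrometres can neither mimic nor hide several millimetres, and pass or reload is all I'm reporting. I'll go straight to ordinary TRE and reload the stacks whose end landmarks are millimetres out.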